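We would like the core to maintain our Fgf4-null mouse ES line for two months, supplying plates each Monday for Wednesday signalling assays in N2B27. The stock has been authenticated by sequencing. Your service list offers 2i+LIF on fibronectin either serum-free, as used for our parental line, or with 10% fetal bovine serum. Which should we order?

A mixed-up line would be our usual concern, but your sequencing settles its identity.

Matching the parent's medium is attractive, although it commits a knockout to months in a lean formulation validated on cells that have the gene. Tolerance of a deletion under other conditions doesn't guarantee sustained growth there.

With Fgf4 nulls, proliferation can fall severely over long periods in serum-free 2i+LIF, even with MEK already blocked. The cause hasn't been identified and the timing is uncertain, so early deliveries could be fine and later ones too sparse to use.

Please order the second option. We will keep the usual inhibitors and LIF, include 10% serum from thawing, and choose split ratios from the mutant's own counts. Consider ordering matching parental plates for close comparisons. When the cells arrive on Monday, wash them into serum-free 2i+LIF. They need at least one day without serum before your assay.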